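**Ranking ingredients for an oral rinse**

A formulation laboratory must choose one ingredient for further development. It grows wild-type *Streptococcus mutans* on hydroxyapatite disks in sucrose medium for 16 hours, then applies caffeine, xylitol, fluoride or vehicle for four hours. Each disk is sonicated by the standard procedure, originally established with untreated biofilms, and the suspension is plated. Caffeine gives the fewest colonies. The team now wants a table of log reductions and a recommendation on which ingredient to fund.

The ranking must wait until all groups are shown to disperse equally well. A colony can arise from one cell or from a whole clump. If the average plated particle holds ten times as many live cells after treatment, the plates show a one-log reduction without any killing.

Caffeine and xylitol can make established biofilms resist sonication within four hours. Stress induces GbpC, a surface lectin that appears to crosslink cells to existing glucans. A procedure adequate for controls may therefore favor whichever ingredient toughens the biofilm most. The existing counts cannot separate this from killing, so the harvest should be repeated as follows.

1. Prepare pilot biofilms for the vehicle and every ingredient.
2. Sonicate for 4, 8, 12 and 16 cycles of 10 seconds on and 10 seconds off. For a 5 mm disk, start with 750 µl of buffered saline in an ice-cold cup horn at full amplitude.
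3. Photograph at least three fields per sample in transmitted light. The aggregated fraction is the area of objects larger than a pair divided by total cell area. It underestimates thick clumps.
4. **Select the shortest routine that disperses the most resistant condition, and use it for all groups.**
5. Verify that the aggregated fraction is similarly low throughout and that the added sonication has not lowered control viability.
6. Plate fresh experimental biofilms. Rank ingredients by log reduction, calculated as the mean log10 count for vehicle minus the mean log10 count for treatment, with confidence intervals.

If cohesion also matters to the product, give separate disks the mild routine that just disperses controls and score the remaining aggregates.

Evidence for sonication resistance is qualitative and comes from one strain background in vitro, and the counting bias is inferred. Fluoride promotes dextran-dependent clumping in liquid culture, which makes it worth testing too. Plating the pilot suspensions will show whether treated counts rise as aggregates disappear.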